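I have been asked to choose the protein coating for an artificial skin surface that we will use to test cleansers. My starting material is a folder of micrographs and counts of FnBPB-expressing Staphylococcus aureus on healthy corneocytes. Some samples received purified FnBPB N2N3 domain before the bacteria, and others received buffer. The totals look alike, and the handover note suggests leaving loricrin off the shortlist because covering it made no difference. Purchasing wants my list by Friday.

Before I drop loricrin, I need to know whether this assay could have shown that it matters. FnBPB also helps bacteria stick to each other. Its domain might cover loricrin and then catch bacteria through their own FnBPB, replacing the sites it removed. Zinc-free buffer would not exclude that.

I'll look for new clumps in the micrographs, but what I need most is a different blocker. ClfB N2N3 also binds loricrin. I'll divide samples from three donors among buffer and the ClfB, FnBPB and nonbinding ClfA domains, each at 6 µM for 40 minutes at room temperature. After washing, I'll add bacteria lacking redundant adhesins for an hour at 37 °C, with an FnBPB-negative strain for background.

On coded slides, I'll count at least ten cells per condition, calculate 100 × treated mean / buffer mean for each donor, and record the fraction of bacteria in clumps.

If ClfB lowers adherence and ClfA doesn't, loricrin stays, although ClfB's other ligands remain candidates too. Bridging is only a hypothesis, which I can test by seeing whether immobilised FnBPB domain captures only FnBPB-positive bacteria. Friday's list will include loricrin provisionally.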